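Seeing "formalin-fixed" on a tube of coral algae, you might hastily rule out a viability stain. Yet algae that entered the fixative alive reportedly stay golden in trypan blue, while previously dead ones take up the dye.

You might also expect formaldehyde to drain calcein, a marker of live cells, from stained tuberculosis bacteria. It stays, and healthy growing cultures still score as almost wholly live on a flow cytometer after fixation. Neither effect is explained, but both show a useful distinction persisting after death.

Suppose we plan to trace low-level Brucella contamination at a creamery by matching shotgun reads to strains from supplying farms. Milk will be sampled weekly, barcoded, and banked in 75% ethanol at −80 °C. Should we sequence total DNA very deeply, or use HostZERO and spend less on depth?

A preservative again seems to abolish a distinction that may well persist. Ethanol is the fixative here, and the distinction is between host DNA, which the kit exposes and digests, and bacterial DNA, which it spares. Dismissing it could leave us short of the roughly 4,000 reads needed to match a strain or close relative.

Choose depletion, which can detect about 20–30 Brucella cells/mL after ethanol storage, although some loss remains possible.

1. Centrifuge 4 mL at 16,000 × g and replace all supernatant with 200 µL PBS.
2. Deplete, then bead beat for 3 minutes at 50 Hz in a precooled mill.
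3. Check kit blanks before attributing Pseudomonadaceae to a farm.
4. Confirm enrichment using undepleted splits, unspiked milk and milk spiked before preservation.
5. Divide 4,000 by the target reads per million to obtain the depth in millions.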